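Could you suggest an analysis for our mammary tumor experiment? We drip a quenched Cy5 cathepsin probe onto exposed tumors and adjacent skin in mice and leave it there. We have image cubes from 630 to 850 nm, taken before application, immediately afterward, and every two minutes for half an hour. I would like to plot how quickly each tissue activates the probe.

The usual fit uses one Cy5 spectrum, which counts intact probe's glow as activation and inflates normal tissue. That glow can have a different spectrum, so give it its own component. Take the intact reference from skin immediately after application and the activated reference from tumor at its peak, subtracting each site's autofluorescence. Unmix every cube into these two, autofluorescence and bare stage, using nonnegative weights, and plot only activated signal. The accuracy gain is unknown, so compare fits with and without the intact component, dropping it if the spectra are indistinguishable.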